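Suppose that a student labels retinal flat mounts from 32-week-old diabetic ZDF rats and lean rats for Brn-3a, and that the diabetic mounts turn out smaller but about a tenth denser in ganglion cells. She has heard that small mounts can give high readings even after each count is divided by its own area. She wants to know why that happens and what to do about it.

**Why can a smaller mount read denser?** Rat ganglion cells are sparse peripherally. Including less of that tissue lifts the average without altering any cell.

**Did dissection make her diabetic mounts smaller?** It may have, but the cause is unsettled. Those retinas might simply be smaller.

**What should she do if coverage differs?** She should register the maps on the optic disc, superior up, and average each over the area common to all, expecting the excess to narrow to a few percent. She should present that comparison together with whole-mount density.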